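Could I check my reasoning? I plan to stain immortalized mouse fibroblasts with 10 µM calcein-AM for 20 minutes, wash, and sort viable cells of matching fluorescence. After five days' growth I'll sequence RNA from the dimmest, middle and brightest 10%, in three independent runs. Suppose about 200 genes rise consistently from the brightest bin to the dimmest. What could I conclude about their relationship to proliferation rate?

Your comparison assumes that cells starting equally bright end up different only because they have divided different numbers of times. That requires the label to stay inside them for five days. Calcein-AM is cleaved to free calcein, which is trapped by its charge but is not covalently attached to anything. It leaks out and is exported by transporters such as MRP1, so it is generally useful for hours to perhaps a day or two.

That loss would cancel only if it were the same in every cell and left a measurable signal. Matching the starting fluorescence does not match subsequent efflux. As a rough illustration, five divisions give 32-fold dilution, whereas a retention half-life of 12 hours gives another thousandfold loss. A cell with an 18-hour retention half-life would keep about ten times more dye, mimicking more than three fewer divisions. Loss can therefore easily outweigh the differences you want to measure.

By day five, most cells will probably be at or near autofluorescence. Your bins would then differ in size, flavin content, lysosomal content and residual dye retention. These traits have their own expression signatures and would recur in all three runs. Large, senescent cells might collect in the bright bin and even produce a convincing cell cycle signature, without the bins measuring division history.

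You could conclude that the 200 genes track day-five green fluorescence, but not that they track proliferation rate. I would switch to a covalent label such as CellTrace Violet or CFSE, keeping the narrow initial sort. Include unstained cells to confirm that the dimmest bin remains above background, and a division-arrested control to measure loss without growth. Then replate the bins to confirm different growth rates. With those checks, the gradient would support an association with proliferation, though not causation.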